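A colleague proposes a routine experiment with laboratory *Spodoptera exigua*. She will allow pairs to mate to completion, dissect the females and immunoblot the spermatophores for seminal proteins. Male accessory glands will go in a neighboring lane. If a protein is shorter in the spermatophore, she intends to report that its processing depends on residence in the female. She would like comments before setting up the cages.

**Review.** The conclusion would outrun the design. Every spermatophore in it forms against female tissue, so nothing shows what would happen away from her.

She should add pairs in which the female is gently taken away five minutes after coupling starts. The male, kept alive, completes his spermatophore outside her, and it should be collected once he is done. Her gland lane should come from virgin males, to show each protein before transfer. Because cleavage continues over time, she should freeze external and dissected spermatophores at the same interval from the start of coupling, when both are finished, and extract them identically.

Is this sure to work? She can rely on males of this species completing spermatophores after interruption, and on the material being suitable for immunoblots. PBP4 is also cleaved in them, likely by a protease from the male. The proportion of males that finish isn't established, so she should watch them and prepare spare pairs. Whether her other proteins are cleaved there is something her blots must find out. I recommend going ahead with the interrupted group added.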